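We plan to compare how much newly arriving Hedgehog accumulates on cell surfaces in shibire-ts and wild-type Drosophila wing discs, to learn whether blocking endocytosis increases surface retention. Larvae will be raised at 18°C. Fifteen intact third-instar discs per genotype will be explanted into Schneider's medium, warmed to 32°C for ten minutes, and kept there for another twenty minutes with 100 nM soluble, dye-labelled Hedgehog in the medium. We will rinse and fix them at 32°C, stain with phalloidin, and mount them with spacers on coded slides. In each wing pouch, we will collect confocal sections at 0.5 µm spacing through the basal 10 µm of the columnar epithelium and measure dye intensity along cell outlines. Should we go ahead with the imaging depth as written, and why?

The depth is right if it covers the surface that added Hedgehog can reach. Much endogenous Hedgehog traffic is apical, so a basal stack might seem to miss the important pool. In an intact disc, however, the apical surface faces a lumen enclosed by the peripodial epithelium, and septate junctions restrict passage between cells. Labelled protein in the medium should therefore reach the pouch from its basal side.

The basement membrane could delay entry or bind dye, but it is generally permeable to proteins of this size, and measuring along phalloidin outlines through 10 µm distinguishes lateral surfaces from a basal sheet of signal. The block could also reverse during handling, but rinsing and fixing at 32°C prevents that, while prewarming establishes it before the ligand arrives.

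Loss of dynamin function might change cell shape, so that the same depth samples a somewhat different fraction of each cell. That would matter for total Hedgehog per cell, but much less for intensity along outlines at a matched distance from the entry surface. Both genotypes receive the same heating, and spacers limit compression.

Finally, wild-type cells can contain labelled endosomes too close to the cortex to resolve from the membrane, whereas blocked cells should have few. This could inflate the apparent wild-type surface signal. It would tend to shrink an increase in the mutant rather than create one, so a null result would be less informative than a positive one. Deeper imaging would not remove that limitation.

The imaging should go ahead through the basal 10 µm as written. Confidence is high that this is the appropriate region for newly arriving Hedgehog. Brighter outlines in shibire-ts discs are the expected result, though that is less certain, since it depends on how much bound ligand normally internalizes within twenty minutes.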